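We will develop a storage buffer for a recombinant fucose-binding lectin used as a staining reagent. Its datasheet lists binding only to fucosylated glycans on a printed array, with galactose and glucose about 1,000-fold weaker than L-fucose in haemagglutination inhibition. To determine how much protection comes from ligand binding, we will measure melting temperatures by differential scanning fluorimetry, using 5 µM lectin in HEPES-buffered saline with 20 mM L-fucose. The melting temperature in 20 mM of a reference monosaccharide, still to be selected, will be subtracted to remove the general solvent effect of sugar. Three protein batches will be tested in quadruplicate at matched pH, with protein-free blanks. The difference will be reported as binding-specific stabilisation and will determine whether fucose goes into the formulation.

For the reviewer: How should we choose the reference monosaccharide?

The reference must not bind appreciably anywhere on the lectin when free in solution at 20 mM, so we should ask whether the datasheet tests that. The array shows which tethered glycans bind, and would miss a pocket that encloses the end of the sugar used for attachment. Haemagglutination inhibition uses free sugars, but detects only competition at the sites that grip red cells. Neither excludes a separate site for free galactose or glucose, even one as strong as the fucose site. If such a site exists, the reference could stabilise the protein too, and the subtraction would undervalue fucose. Matched pH, blanks and replication would not expose this.

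The authors should select the reference by isothermal titration calorimetry, comparing several candidates with L-fucose in matched buffer and correcting for heats of dilution. The titrations must extend far enough to detect binding at 20 mM, and an apparently silent sugar should be retested at another temperature. Only a candidate with negligible occupancy at that concentration justifies reporting the difference as binding-specific stabilisation.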